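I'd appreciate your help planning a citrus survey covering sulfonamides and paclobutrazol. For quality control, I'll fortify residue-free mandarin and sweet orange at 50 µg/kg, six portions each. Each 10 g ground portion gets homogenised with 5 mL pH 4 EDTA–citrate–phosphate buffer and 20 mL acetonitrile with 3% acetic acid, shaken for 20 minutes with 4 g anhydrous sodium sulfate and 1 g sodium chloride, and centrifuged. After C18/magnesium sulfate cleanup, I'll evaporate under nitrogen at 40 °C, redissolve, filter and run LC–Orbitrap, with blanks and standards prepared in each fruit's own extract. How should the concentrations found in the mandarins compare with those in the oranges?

Let's start with what could separate the two fruits. Both get the same spike, and standards in each fruit's own extract compensate for differences in ion suppression. That leaves us with losses during preparation.

We might worry that the plain salts leave pH uncontrolled, since sulfonamides partition best when neutral. But we have already added pH 4 buffer and 0.6 mL of acetic acid, and both fruits sit at roughly pH 3 to 4. To skew the comparison, one would need to be acidic enough to protonate much more of the sulfonamide. Here most sulfonamides stay largely neutral in both, paclobutrazol is barely affected, and the generous acetonitrile volume favours extraction. Buffered salts would add little.

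Could we lose sulfonamides by reaction with peel aldehydes during evaporation? Some loss is possible, but both peel oils are mostly limonene with modest aldehyde content, so we have little reason to expect a large difference.

So we should find similar concentrations in mandarins and oranges, near or somewhat below 50 µg/kg. As a rough estimate, we'd expect 35 to 50 µg/kg, with more variation between compounds than between fruits. We can run the plan as written.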